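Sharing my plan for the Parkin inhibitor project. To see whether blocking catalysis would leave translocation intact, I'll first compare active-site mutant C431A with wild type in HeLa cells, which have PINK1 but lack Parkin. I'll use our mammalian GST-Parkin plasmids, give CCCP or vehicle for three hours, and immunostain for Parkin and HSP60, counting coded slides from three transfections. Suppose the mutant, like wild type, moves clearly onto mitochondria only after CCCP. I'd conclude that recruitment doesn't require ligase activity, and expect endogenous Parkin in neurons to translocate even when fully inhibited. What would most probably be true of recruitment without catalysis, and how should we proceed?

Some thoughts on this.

The straightforward expectation is that binding comes before catalysis. PINK1 accumulates on depolarised mitochondria and phosphorylates ubiquitin, which Parkin can bind without its active-site cysteine. C431A cannot form the ubiquitin thioester, and HeLa cells have no endogenous Parkin to assist it. Vehicle controls and coded slides make spontaneous aggregation or biased scoring unlikely explanations.

Yet visible translocation normally depends on amplification. Mitochondria initially carry little ubiquitin for PINK1 to phosphorylate. The first Parkin molecules attach more, PINK1 phosphorylates it, and further Parkin binds. Without catalysis, that loop fails and recruitment should be weak or greatly delayed. Clear movement of a dead enzyme therefore raises the question of what has replaced the amplification.

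The strongest candidate is the GST tag. GST dimerises, so each particle carries two phosphoubiquitin binding sites and could hold on to a sparsely marked surface much more tightly than monomeric Parkin. A bulky N-terminal fusion can also loosen Parkin's autoinhibition, and overexpression further favours binding. Such recruitment would still need PINK1 and would still appear only after CCCP, so the vehicle control cannot exclude it. The wild type carries the same tag, and a single three-hour endpoint could conceal a large difference in speed.

The result would thus show that overexpressed GST-Parkin can be recruited without its own ligase activity. Endogenous Parkin in neurons, being monomeric and much less abundant, would most probably translocate poorly when fully inhibited, although some initial binding should remain. Dependence on amplification is a fairly confident expectation, while dimerisation as the precise explanation for the mutant's behaviour is less certain.

Before drawing conclusions for the inhibitor, repeat the comparison with untagged wild type and C431A at low, matched expression, alongside the GST versions and including earlier time points. The existing Parkin antibody staining allows this. Base the neuronal prediction on the untagged pair.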